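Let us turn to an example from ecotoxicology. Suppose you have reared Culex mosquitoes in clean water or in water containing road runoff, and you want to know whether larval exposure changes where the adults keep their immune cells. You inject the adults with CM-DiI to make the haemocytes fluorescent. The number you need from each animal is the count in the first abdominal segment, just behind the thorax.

Normally you would cut out the dorsal wall and mount it, but here that creates a background bright enough to hide cells. Why? The flight muscles are next door, and once you break their fibres, they take in the dye as well. So use the cuticle as your window. Cool the labelled mosquito, hold it back uppermost without squashing it, sweep the wings aside, and count within the segment straight away. To check the benefit in your species, dissect that same animal afterwards and count again, watching for muscle that has lit up.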